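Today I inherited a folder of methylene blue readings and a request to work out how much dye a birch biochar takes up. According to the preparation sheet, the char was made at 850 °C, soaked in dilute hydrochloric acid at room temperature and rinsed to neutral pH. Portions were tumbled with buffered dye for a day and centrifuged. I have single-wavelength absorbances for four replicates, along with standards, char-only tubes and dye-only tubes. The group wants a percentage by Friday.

Numbers like these come from letting the solid take dye out of solution and measuring the light absorbed by what remains. I can convert them to concentrations as long as the leftover dye behaves like the standards.

I know that can fail after strong oxidation with nitric acid or harsh nitric/sulfuric mixtures. Those treatments can produce soluble brown fragments that seem to bind dye and move its peak, beyond anything a blank can repair. The acid on this sheet, though, is cold dilute hydrochloric acid. It dissolves ash minerals and does not oxidize the carbon, so I have no such treatment to account for and will do the routine workup.

I will fit the standards, confirm that the samples fall within their range, and subtract the char-only absorbance from each replicate. That gives me the residual concentration, Cf, while the dye-only tubes give me C0. Then I will calculate 100 × (C0 − Cf)/C0 and send the group the average and spread, together with the assay conditions.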